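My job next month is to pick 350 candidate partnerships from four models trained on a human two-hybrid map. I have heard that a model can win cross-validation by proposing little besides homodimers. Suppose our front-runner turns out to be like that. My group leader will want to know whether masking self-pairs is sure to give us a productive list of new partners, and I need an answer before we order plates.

I can promise a list free of self-pairs, but I cannot promise a productive one. Masking is the first thing to try, and its yield may be low or high. The front-runner could have good partners lower down, or could mainly be good at spotting self-interactors.

I will start by counting self-pairs in each top 350. Simply retesting the original list would not fix anything, since many homodimers confirm.

Next, I need both base rates. For N proteins, S self-interactions and E other interactions, they are S/N and E/[N(N−1)/2]. In the human map where this effect is known, the first is about forty times the second. That probably explains the high scores, although models also differ in algorithms and inputs.

Then comes the step that matters most. If self-pairs are common, I will take them and the training pairs out of all four candidate sets, and take self-interactions out of the held-out positives. I will build new lists of 350 and recompute precision and the area under the precision-recall curve. The front-runner keeps its place only if it still leads.

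I will score self-pairs on their own, against random picks and picks ordered by degree, the number of training interactions. Self-interactors in that map average about three times as many interactions as other proteins, so degree is a worthwhile comparison.

For the remaining pairs, I will look for crowding around hubs or a few families, and compare each model with the product of the two degrees.

Our plates will carry known positive and random reference pairs beside the candidates. For each pair type, I will report positives/(positives + negatives), counts and a confidence interval, keeping failed tests and autoactivators apart.

I will recommend assaying the best masked list, and I will not use the unmasked hit rate to forecast our new partners.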